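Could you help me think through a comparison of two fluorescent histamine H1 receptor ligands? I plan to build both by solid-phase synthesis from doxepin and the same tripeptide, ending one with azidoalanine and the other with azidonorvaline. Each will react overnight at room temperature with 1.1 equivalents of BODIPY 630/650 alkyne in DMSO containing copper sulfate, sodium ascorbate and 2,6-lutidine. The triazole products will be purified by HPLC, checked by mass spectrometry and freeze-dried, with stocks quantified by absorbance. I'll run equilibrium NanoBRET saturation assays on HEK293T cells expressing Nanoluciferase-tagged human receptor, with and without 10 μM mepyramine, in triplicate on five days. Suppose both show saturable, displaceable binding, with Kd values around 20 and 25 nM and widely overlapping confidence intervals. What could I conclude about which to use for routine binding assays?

A Kd of 20 versus 25 nM is a gap of only about 0.1 log unit, within ordinary day-to-day variation, so the two extra methylenes in azidonorvaline have no detectable effect on affinity. Could the triazole be hindering binding? It might shift affinity relative to an amide-linked version, but both probes contain it, and you are measuring the finished molecules. Saturable binding displaced by mepyramine shows that each recognises the receptor well enough for the job.

Either is suitable for routine NanoBRET assays. Choose whichever is cheaper or easier to make and purify, run competition experiments near its Kd, and use that probe's own Kd to calculate Ki values.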